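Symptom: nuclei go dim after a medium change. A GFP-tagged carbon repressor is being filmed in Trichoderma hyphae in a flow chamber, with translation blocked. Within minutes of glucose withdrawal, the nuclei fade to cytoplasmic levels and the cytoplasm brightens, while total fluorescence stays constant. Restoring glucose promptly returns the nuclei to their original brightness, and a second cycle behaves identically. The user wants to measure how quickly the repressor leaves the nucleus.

**Likely cause.** The repressor is shuttling in response to glucose, and the imaging is working properly.

**What to rule out.** Fluorescence can misrepresent a tagged factor when the factor is degraded and its protease-resistant GFP remains, apparently trapped in nuclei. Persistent nuclear brightness then needs a time-matched Western blot to distinguish fusion from free GFP.

Here the nuclear signal leaves and returns in full, twice, without new protein synthesis. Released GFP has no means of following glucose in this way, and a trapped pool would have kept the nuclei bright. The moving signal therefore belongs to responsive repressor, and no extra blot is needed to time its movement.

**Action.** Outline the nuclei and measure background-subtracted intensity in unsaturated frames. Correct for bleaching using hyphae kept in glucose and imaged identically. Set time zero to the arrival of the new medium, and find when the nuclear signal has fallen halfway from its starting value to its lower plateau. Repeat with independent cultures and report this as the half-time of net nuclear exit.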